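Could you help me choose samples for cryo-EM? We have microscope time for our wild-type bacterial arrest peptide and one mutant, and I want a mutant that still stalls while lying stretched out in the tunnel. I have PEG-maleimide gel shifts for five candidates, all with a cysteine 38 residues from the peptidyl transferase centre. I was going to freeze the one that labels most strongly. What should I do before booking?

Cysteines that have cleared the ribosome label to a limit that depends on the construct, and stretched chains can have lower limits than compact ones. Your site at 38 has probably cleared it, so the strongest labeller could be just the compact sample you hope to avoid. Picking the weakest is no safer, because compact chains can also label poorly.

1. Build single-cysteine series at 20, 25, 30, 35, 40 and 45 for the candidates, wild type, and compact and extended references. The references matter because experience across peptides is limited.
2. Label them together and obtain background-corrected shifted/total fractions. Expand any series missing its floor or plateau.
3. Express every fraction relative to the plateau of its own series. Shortlist mutants that reach half their plateau closer to the transferase centre than wild type does, ideally matching the extended reference.
4. Verify that their protected sites become reactive on RNase release.
5. Assay stalling independently, since the boundary cannot tell you its strength.

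Book the microscope for the shortlisted mutant that stalls best.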